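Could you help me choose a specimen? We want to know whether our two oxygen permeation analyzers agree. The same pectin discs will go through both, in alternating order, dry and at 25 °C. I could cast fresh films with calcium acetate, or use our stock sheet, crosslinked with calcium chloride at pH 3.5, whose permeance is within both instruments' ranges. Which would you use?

Uneven thickness won't trouble you, since each disc is compared with itself. Your stock does resemble a known problem, in which a reagent shifts the pH and discharges the sites it should bind. Chloride can leave pectin more permeable than equimolar acetate or propionate does, probably through fewer calcium bridges. Reports are mixed, so anyone developing a barrier should check both salts.

But that matters only when the film's quality affects the answer. Any extra permeability in your discs appears in both instruments and cannot create a disagreement. Use the chloride sheet, run several discs through both analyzers as planned, and examine the ratio of each pair of readings.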